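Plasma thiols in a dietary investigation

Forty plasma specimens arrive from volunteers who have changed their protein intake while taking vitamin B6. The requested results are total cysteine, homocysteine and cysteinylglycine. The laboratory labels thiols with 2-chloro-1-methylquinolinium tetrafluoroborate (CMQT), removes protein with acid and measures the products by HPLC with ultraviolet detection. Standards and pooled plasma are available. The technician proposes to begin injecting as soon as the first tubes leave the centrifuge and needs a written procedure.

Reduce the plasma fully before adding the label. Most of these aminothiols circulate as disulfides, including forms bound to protein, and CMQT needs a free thiol. Incomplete reduction therefore makes the totals too low.

Prompt injection would be a problem if the request included HPPTCA, the ring-shaped adduct of cysteine and pyridoxal phosphate. Surplus CMQT labels that compound only slowly after acidification, and its peak needs about five hours at room temperature to level off. Here, only total aminothiols are requested. They react within minutes at pH 7.4, and the cysteine peak hardly moves while the adduct's peak develops. The technician's schedule is sound.

1. Prepare calibrators by spiking pooled plasma with each analyte across its expected range. Include an unspiked portion, and process all of them with the specimens.
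2. To 50 µL of plasma, add 50 µL of 0.2 M phosphate at pH 7.4 and 5 µL of 0.25 M tris(2-carboxyethyl)phosphine. Allow 15 minutes for reduction.
3. Mix in 10 µL of 0.1 M CMQT and allow five minutes for labelling.
4. Precipitate the protein with 10 µL of 3 M perchloric acid.
5. Proceed directly to centrifugation for ten minutes at 12,000 × g and 4 °C.
6. Inject the supernatant onto a C18 column. Elute with 0.1 M trichloroacetic acid at pH 1.7, raising acetonitrile from 11% to 40% over eight minutes, and record absorbance at 355 nm.
7. Identify the peaks against standards. Subtract the unspiked pool's peak height from each calibrator, fit height against added concentration, and read the specimens from that line.
8. Check accuracy with a separately spiked specimen. Percentage recovery equals 100 × (spiked result − unspiked result) / added concentration.

The three totals can be reported as soon as the run and its checks are complete.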